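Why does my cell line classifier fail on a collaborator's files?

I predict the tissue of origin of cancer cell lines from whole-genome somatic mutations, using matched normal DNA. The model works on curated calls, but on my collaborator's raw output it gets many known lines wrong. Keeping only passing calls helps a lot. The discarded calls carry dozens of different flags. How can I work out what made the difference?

A pipeline can repeat one context-specific miscall across samples, and that can outweigh all its other errors combined. Counting flags can hide this. Instead, compare discarded, passing and training trinucleotide spectra by tissue, and check widely inflated classes for repeat context. Strip each suspect's flagged calls separately from the raw files, then rerun the unchanged model. Its contribution is the accuracy regained divided by what complete filtering regains. One class may supply most of it, but that is unproven in cell lines, so validate on separate lines. Keep filtering fully for predictions.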